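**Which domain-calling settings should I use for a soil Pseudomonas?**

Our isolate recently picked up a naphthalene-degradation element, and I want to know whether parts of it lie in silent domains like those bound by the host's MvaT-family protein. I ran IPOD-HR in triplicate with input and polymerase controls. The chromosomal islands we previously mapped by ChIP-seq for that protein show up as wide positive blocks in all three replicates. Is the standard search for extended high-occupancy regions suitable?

IPOD scores reflect recovery at the phenol-chloroform interphase, so a silencer's DNA can be either enriched or depleted, depending on the organism and protocol. The standard search fails when it is depleted, as with Rok in *Bacillus subtilis* or much of the apparent H-NS territory in *Vibrio cholerae*. Those cases need negative domains called too. Your protein's known islands are positive in these same samples, so yes, the standard search is suitable.

Generate 256 bp and 512 bp smoothed versions of the genome-wide robust z-scores, with the new element included in your reference. Use the 90th percentile of the first as the bar, and open a domain wherever the second has a median above it for at least 1,024 bp. Widen the domain until the median drops below the bar or the signal crosses zero.

Report the calls within the element that recur across replicates, carry little polymerase, and have adequate uniquely mapped input. They are good candidates, and ChIP or a deletion would tell you whether your MvaT-family protein is responsible.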